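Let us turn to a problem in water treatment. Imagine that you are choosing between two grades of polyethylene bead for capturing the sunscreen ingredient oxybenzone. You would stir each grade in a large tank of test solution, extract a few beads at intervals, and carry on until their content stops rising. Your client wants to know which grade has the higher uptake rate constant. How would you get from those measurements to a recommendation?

Refit each curve twice before ranking anything. First, discard (0,0) and fit q = qe − (qe − q0)exp(−kt), with q0 free. Then, however small q0 is, fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero, where r0 is the initial rate and τ the transient's relaxation time.

Why bother? In polystyrene and polypropylene, a fast early rise can make the familiar exponential through zero blend two timescales, inflating k up to tenfold and even reversing rankings. In polyethylene, that is a risk to check. If k drops substantially, quote both phases, and call a grade faster only when both refits agree.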